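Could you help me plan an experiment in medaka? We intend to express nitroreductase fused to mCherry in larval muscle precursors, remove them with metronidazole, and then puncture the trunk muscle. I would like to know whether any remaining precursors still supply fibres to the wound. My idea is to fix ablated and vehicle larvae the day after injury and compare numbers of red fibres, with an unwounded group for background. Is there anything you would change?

Keep the larvae alive and follow individual fibres, because a fixed sample cannot tell you when a fibre became red or whether it would have stayed red.

In larval zebrafish, bench experience with pax7b-driven NTR-mCherry is that wounding after ablation makes fibres redden rapidly and then fade. Scoring them exaggerates the precursor contribution by an unknown amount. Neither vehicle nor unwounded controls show the effect. Medaka may or may not behave alike, so look for it before treating red fibres as descendants.

1. Before the puncture, take a 3D stack of the target somites in every treated and vehicle larva. Mark any fibres that are already red.
2. Return to those somites about two hours later and at one and two days, using identical acquisition settings. Extend the series if repair in your vehicle fish is slower.
3. Inspect the ablated, wounded fish for label that arrives early and then fades. Compare this with when lasting label arrives in vehicle fish.
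4. Credit precursors with fibres that gain persistent colour after the first few hours, adjusting that window to the vehicle timing. List fading fibres separately.
5. Do not discard early label automatically if it lasts or also appears with vehicle. Real fusion can fill a fibre in minutes. I would first try a frame about every ten minutes, watching for a mononucleate cell joining the fibre as the label spreads.
6. Measure survival by counting intact red mononucleate precursors relative to vehicle, ignoring fast-moving phagocytes full of red debris. Use a second reporter under your driver to find any cells that the ablation transgene misses.
7. Present counts both before and after exclusions, since how much these improve accuracy is unknown.

The result will describe what the labelled precursors supply, which is only part of total repair. Replace the fixed endpoint with this live series, and conclude that survivors contribute only where you see new label that lasts.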